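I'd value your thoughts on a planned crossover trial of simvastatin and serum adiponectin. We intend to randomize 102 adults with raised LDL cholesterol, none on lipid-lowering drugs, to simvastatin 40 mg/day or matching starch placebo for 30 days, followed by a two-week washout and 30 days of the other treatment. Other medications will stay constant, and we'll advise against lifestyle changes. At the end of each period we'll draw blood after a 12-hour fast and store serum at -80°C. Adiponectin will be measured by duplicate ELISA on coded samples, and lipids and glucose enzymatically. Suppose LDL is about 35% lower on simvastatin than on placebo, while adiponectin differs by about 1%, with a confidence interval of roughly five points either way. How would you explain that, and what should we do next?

A crossover design was developed for stable conditions and reversible treatments. It relies on each participant returning to the same underlying state before the next measurement. Raised LDL is stable over this timescale, and simvastatin is a reversible enzyme inhibitor cleared within hours, but its biological effects last longer, so carryover deserves consideration.

If an adiponectin response persisted into the placebo period, it would shrink the apparent difference. However, blood is drawn at the end of each period, so the placebo sample comes 44 days after the last simvastatin dose. Lipids recover within a few weeks, and circulating adiponectin turns over much faster than that. Only the drug-first half of the participants could be affected, so even complete persistence would merely halve the estimate. Concealing a 10% effect would require almost complete persistence together with some bad luck, which is implausible. The full 35% LDL difference also fits adequate washout.

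The assay relies on a stable analyte in the matrix for which it was designed. Adiponectin is abundant in fasting human serum and keeps well at -80°C, and a change in LDL should not appreciably affect a highly diluted ELISA. A total adiponectin assay could miss redistribution among multimers, but that is a separate question and does not undermine the total measurement.

The likeliest explanation is that simvastatin worked as expected, inhibiting hepatic cholesterol synthesis and increasing LDL receptors, without materially changing adiponectin secretion or clearance. The LDL response confirms drug exposure, and the interval of roughly −4% to +6% makes this an informative null for 40 mg/day over 30 days. The next step is to complete the usual analysis with treatment and period terms, show the results by sequence, and report that finding with its interval. A longer washout or repeat trial is unnecessary. Further work is warranted only if months of treatment or high-molecular-weight adiponectin are of specific interest, and the latter could be measured in the stored serum.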